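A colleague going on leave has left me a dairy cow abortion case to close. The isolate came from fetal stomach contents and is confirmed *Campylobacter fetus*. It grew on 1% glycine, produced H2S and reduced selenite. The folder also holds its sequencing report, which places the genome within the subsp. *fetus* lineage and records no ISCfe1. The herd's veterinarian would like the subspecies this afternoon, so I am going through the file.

The natural first move is to write subsp. *fetus*, as the bench results suggest, and I see no reason to do otherwise here.

I would hesitate if the name depended on those results alone. Biovar intermedius of subsp. *venerealis* shares both positive reactions and can cope with 1.1% glycine, so it can pass the routine plate. Without genetic data, I would set up several concentrations and insist on growth above 1.1%.

But this isolate has been sequenced. Its place in the phylogeny identifies the subspecies without relying on glycine tolerance at all. The absence of ISCfe1 agrees, and although that marker has rare exceptions, phylogeny is what I would use to resolve them. More plates would cost about three days and supply only a presumptive answer to a question already settled by better evidence.

I will report *C. fetus* subsp. *fetus* this afternoon, give the genome analysis as the basis, and list the biochemical findings as consistent, noting that glycine was tested at 1%.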